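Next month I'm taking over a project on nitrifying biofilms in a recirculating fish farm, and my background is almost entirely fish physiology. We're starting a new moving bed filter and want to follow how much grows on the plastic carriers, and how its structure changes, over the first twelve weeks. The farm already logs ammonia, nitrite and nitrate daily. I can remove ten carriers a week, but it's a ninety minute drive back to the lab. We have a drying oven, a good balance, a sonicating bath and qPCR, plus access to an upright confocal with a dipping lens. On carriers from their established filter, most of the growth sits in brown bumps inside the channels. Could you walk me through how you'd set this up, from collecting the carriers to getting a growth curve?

I'd build the curve from dry biomass per carrier, with confocal imaging for structure and qPCR for nitrifiers. Practise on established carriers first.

1. Collect ten carriers weekly from across the moving bed, starting at week zero. Allocate five to weighing, three to qPCR and two to imaging.
2. Transport weighing and imaging carriers cool, in individual tubes full of tank water to limit sloshing. Put drained qPCR carriers on ice and freeze on arrival.
3. Dip the weighing carriers in deionised water, dry at 60°C to constant weight, cool in a desiccator and weigh. Clean by soaking, sonicating and brushing, then dry and reweigh. The difference is attached solids. Include unused carriers as blanks, and pool early samples if they are too light.
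4. Image on collection day. Cut the channels open, stain with 5 µM SYTO 9 for 30 minutes and take five submerged stacks per carrier at preset positions. Describe structure by coverage and bump height, and check the largest bumps in side views. Dark cores can reflect poor dye or light penetration as well as real cavities, so images may understate growth. If your practice carriers show them, try stronger or longer staining.
5. Extract DNA by bead beating cut carriers. Quantify bacterial amoA and Nitrospira nxrB, adding comammox and archaeal amoA if affordable.
6. Plot mean mass per carrier, with its spread, against week, alongside gene copies and water chemistry.

Expect ammonia to fall before nitrite does, possibly while biomass is barely weighable. Record feed load and temperature too, since both drive growth.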